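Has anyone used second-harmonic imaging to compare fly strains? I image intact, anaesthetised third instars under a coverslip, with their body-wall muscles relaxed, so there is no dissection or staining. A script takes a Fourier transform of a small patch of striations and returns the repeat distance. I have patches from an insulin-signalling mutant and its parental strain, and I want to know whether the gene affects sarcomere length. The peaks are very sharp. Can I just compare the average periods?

The signal comes from myosin filaments repeating once per sarcomere, and that repeat lengthens as a larva grows, even during the third instar. Insulin signalling affects growth, so a perfectly precise period may still differ between strains through size alone.

Add an overview scan showing both attachments of one identified muscle, say VL3, and take all your patches from that muscle. Keep coverslip pressure and posture constant. In a preliminary set, plot period against fibre length for each strain. The correlation has not been uniform across labs, so establish it on your microscope.

Then preselect a fibre-length band common to both strains. A band of 400–500 µm is a starting point, but intact animals may need another. Image similarly sized larvae, compare their individual means within the band, and disclose how many fibres fell outside. Check for leftover imbalance with `period ~ genotype + fibre_length + batch`, also testing whether slopes differ.

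Since this mutation may itself change fibre length, include the unfiltered comparison and body mass. Avoid Tubby backgrounds, which reduce the period, and record crawling before anaesthesia, because low activity can increase it.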